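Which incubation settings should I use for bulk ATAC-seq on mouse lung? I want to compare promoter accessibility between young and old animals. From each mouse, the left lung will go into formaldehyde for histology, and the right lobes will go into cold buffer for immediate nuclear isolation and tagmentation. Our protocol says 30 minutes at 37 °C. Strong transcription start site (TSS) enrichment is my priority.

A hasty answer would see formaldehyde and promoters in the same question, recommend 55 °C, and leave you with lower TSS enrichment than your current protocol gives.

That recommendation applies when the nuclei entering the Tn5 reaction have been crosslinked. In lightly fixed human B cells, raising tagmentation from 37 °C to 55 °C increases TSS enrichment about 1.5-fold, winning back part of the signal that fixation costs while adding mitochondrial reads. In native nuclei, the same increase in temperature reduces enrichment.

Your formaldehyde touches only the left lung, which goes to histology. The nuclei you will sequence come straight from the right lobes in cold buffer, so they are native. They have no crosslinks and no fixation loss to recover. Native mouse lung, like native B cells, performs better at 37 °C, and being interested in promoters does not change that.

Isolate the nuclei as planned and tagment both the young and the old samples for 30 minutes at 37 °C.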